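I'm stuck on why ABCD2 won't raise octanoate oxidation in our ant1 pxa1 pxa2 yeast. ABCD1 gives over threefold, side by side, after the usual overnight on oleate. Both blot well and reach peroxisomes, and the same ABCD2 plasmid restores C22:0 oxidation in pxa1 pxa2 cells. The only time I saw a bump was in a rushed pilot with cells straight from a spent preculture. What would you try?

I'd grow the cells on ethanol instead of oleate. Without Ant1, octanoate oxidation is limited by ATP for activation inside the peroxisome, so rescue probably reflects ATP entry through the ABCD protein. Oleate becomes oleoyl-CoA, a good ABCD2 substrate that appears to compete with ATP, masking rescue even in washed cells. ABCD1 prefers longer chains, so it still rescues. Your pilot fits, since those cells were derepressed but had never seen oleate, though it is only one observation.

1. Split a 0.3% glucose preculture three ways overnight: usual oleate, 2% ethanol medium (6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, supplements), and simply left to run out of glucose. Omit Tween 80 from the oleate-free arms because it supplies oleate. Compare vector, ABCD1 and ABCD2, using three transformants each.
2. Normalize to vector within each medium, include an ANT1-positive control and reblot. Ethanol-grown cells retain enough oxidation capacity, but your promoter must work without oleate, as CTA1 does.
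3. If ABCD2 now rescues, add oleate back to a parallel overnight ethanol culture. A smaller gain with ABCD2 but not ABCD1 would support competition without proving it, since the medium also changes metabolism and expression.
4. If oleate-free rates are too low, induce as usual, wash with fatty-acid-free BSA and chase for two to four hours without oleate.

If nothing helps, your construct may pass too little ATP for this assay, since C22:0 rescue only demonstrates fatty acyl transport. A peroxisome-targeted ATP reporter would test that independently. Use it to confirm any rescue too, because octanoate activation also needs CoA.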